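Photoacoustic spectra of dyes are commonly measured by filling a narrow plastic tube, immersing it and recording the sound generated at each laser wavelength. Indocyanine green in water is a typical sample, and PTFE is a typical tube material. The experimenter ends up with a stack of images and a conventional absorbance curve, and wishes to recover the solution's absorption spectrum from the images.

A cylinder of diameter d and length L has wall area πdL and volume πd²L/4. With dissolved concentration c and bound amount q per area, mean absorption is therefore proportional to

M(λ) = c ε_free(λ) + (4/d) q ε_wall(λ),

where each ε is a molar absorptivity. Narrow bores magnify the second term. Aqueous ICG accumulates on PTFE, apparently as aggregates, yielding an annular image, more balanced bands and a redshift near 20 nm at around 25 μM. Evidence is sparse, so other conditions need their own measurement.

Averaging over tube and wall and subtracting background gives S(λ) = H(λ)M(λ), where H describes illumination and detection. Correcting laser energy leaves M altered.

To isolate M, scan water and absorbance-matched copper and nickel sulfate alongside, with identical tubes and comparable lighting. Inspect the sections first: an annulus for dye alone indicates binding, while annuli for all absorbers suggest bandwidth or reconstruction.

Copper has q ≈ 0, so its cuvette absorbance A eliminates H:

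P(λ) = S(λ) × A_copper(λ) / S_copper(λ).

Nickel matching its cuvette shape independently confirms the cancellation. Any remaining ICG discrepancy then points to dye and container.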